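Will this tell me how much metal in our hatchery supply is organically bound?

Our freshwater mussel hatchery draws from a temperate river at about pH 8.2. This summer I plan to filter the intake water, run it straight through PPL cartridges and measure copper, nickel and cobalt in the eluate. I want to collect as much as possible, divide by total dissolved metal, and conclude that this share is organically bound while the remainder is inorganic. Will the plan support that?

No. PPL retains only part of the organic matter, so metal that passes through is not necessarily inorganic. Your percentage will also depend heavily on loading pH. From temperate summer river water, pH 2 gives about twice the copper and nickel and four times the cobalt that natural pH does. It also gives about four times the carbon, and better retention of protonated ligands is probably part of the reason for the extra metal.

Here is what I would do.

1. Filter at 0.7 µm and set aside a portion for total dissolved metals.
2. Bring the water for extraction to pH 2 with trace-metal-grade HCl. This is the change that matters most for yield.
3. Load 500 mL onto 200 mg of PPL, then elute with about 1 mL of methanol.
4. Run replicates of one typical intake sample both acidified and untreated, and compare each metal separately. Do this before anything else if your supply is peaty, polluted or low in carbon, where the gain may differ.
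5. Carry blanks through at both pH values and subtract the appropriate one.
6. Divide the corrected amount in the eluate by the total dissolved amount loaded. Even with acid, expect roughly a tenth or less for copper and cobalt.
7. Since binding matters to you, extract acidified organic-free water and acidified intake water, each spiked with inorganic metals and unspiked. Retention of the spike from organic-free water means the cartridge catches inorganic metal. Retention only from intake water suggests that binding can arise after the acid goes in.

The larger number is not the share bound in your tanks either, since acid might break some complexes or free metal from colloids. If you later want acid-labile complexes specifically, load at natural pH for those.

For your present aim of collecting the most metal, acidify, drop the bound-versus-inorganic claim, and report the percentage extractable by PPL at pH 2.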